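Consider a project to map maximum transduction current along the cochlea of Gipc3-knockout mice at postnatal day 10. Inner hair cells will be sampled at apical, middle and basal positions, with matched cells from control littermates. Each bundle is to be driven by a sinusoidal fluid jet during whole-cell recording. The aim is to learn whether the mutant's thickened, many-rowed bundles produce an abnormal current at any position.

A map made with sinusoids alone understates what the mutant cells can produce. Their apparent maximum is close to the control value, but they yield more after an excitatory offset step. If, as seems likely, the sinusoid leaves some working channels closed, the map partly reflects how well the jet moves each bundle. Stronger drive can separate the rows and diminish the current.

At every position, and in both genotypes, the stimulus should therefore be a burst, a step toward the tallest row, and a second burst identical to the first. The drive is raised until the peaks flatten but is held below row separation. Gain can be expressed as the mean second-burst response divided by the mean first-burst response.

Pairs lacking the step control for repetition, while a small stimulus given before and after exposes persistent change. Sweeps following row separation are rejected, and unflattened responses are plotted as lower bounds.

The finished map should carry two currents per genotype at each position, with the gain compared between genotypes at matched positions.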